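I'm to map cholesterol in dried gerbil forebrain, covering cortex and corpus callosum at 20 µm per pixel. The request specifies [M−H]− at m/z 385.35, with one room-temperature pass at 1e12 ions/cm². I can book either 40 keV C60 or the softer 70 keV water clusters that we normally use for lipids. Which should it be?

I lean towards softness, though less breakage can still mean fewer counts when a probe releases or ionises too little. That catches people using Ar/CO2 for positive m/z 369, where 40 keV C60 does better, possibly by sputtering more.

For that reversal, the gentle beam has to be a poor producer of the ion I want. Mine is water, which enhances ionisation as Ar/CO2 doesn't. And for negative m/z 385, water is the known winner, with C60 weak in grey matter. Gentleness costs me no signal here.

I'll book water as usual, at the negative-mode setting of 0.35 eV/u, which means about 11,000 molecules per cluster.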